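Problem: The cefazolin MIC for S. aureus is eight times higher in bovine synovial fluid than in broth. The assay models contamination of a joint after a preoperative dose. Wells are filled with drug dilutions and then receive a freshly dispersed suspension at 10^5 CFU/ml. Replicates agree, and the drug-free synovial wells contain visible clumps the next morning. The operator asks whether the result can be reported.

Report the result as the MIC in synovial fluid dosed at inoculation.

Clumping complicates the schedule when bacteria grow in joint fluid before treatment, as in models of established infection. With shaking, S. aureus forms 5–30 µm aggregates in around 6 hours and visible clumps by around 9. Because size may affect efficacy, those assays need a piloted dosing time and tests at both sizes.

Here, dispersed cells met the antibiotic as they entered the well. There was no untreated growth period, so there is no starting aggregate size to select. That design suits prophylaxis, and adding a preincubation would change the question. The clumps in the growth controls are expected after a night without drug.

Synovial fluid alone commonly raises MICs about 4- to 32-fold, so an eightfold rise is plausible. Results differ among laboratories, so treat that range as a guide and check the shift with your own fluid lots. Confirm the inoculum count and sterility controls as usual, then list the broth and synovial values side by side.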